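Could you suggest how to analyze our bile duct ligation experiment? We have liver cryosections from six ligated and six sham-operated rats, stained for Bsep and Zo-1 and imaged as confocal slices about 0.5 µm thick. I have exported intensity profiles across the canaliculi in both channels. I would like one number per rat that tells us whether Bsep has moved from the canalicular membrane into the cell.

Measure membrane Bsep at the two Zo-1 peaks, and leave out the canalicular center. A thin slice can cross either lumen or microvilli there, so dimness need not mean retrieval. That explanation is untested, but center ratios and inside/total fractions tend to understate group differences.

Keep profiles with two resolved, equally bright Zo-1 peaks. Over both sides, sum Bsep in 0.5 µm windows centered on the peaks (M), the next 0.5 µm outward (N), and 1 µm windows deeper in the cytoplasm (F). Average M/(N + F) per rat. Retrieval lowers it, and your shams should agree.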